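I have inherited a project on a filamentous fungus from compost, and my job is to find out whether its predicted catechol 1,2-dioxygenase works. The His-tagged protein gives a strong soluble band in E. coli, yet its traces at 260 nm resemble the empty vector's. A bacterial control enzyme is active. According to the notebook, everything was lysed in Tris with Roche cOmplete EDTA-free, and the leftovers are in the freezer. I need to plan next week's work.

A lysate rate reports only the enzyme that still works after handling, however strong its band looks. This cocktail can leave a yeast catechol 1,2-dioxygenase with less than a tenth of its activity. That is known for just one enzyme, with no established mechanism, so I must test mine. The bacterial control cannot clear the buffer, because its sensitivity may differ. For now, I will record "inconclusive, inhibitor interference suspected."

The leftovers cannot settle this. Freezing can destroy activity, and I do not know whether desalting reverses the inhibition. Even a day in the refrigerator can cost crude extract about half its activity.

First, I will grow fresh cells, including empty-vector and known-active controls. I will split the pellets and lyse them cold near pH 7.5, with and without cocktail, keeping EDTA out of both.

Next, I will promptly follow absorbance at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. After I subtract the empty-vector slope, U/mL equals (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

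Then I will add cocktail to some inhibitor-free lysate, matching the notebook's dose and exposure time. If activity appears without it and drops on its return, I have confirmed interference. I can call the gene functional and revisit the project's other negatives.

Should I see proteolysis, I will test individual inhibitors the same way or purify promptly by metal affinity. Since nickel can inhibit too, I will desalt the purified protein before storing it at 4°C.

Only if fresh, inhibitor-free material stays inactive will I investigate iron loading, tag placement and other substrates. Even hydroxyquinol cleavage would not by itself overturn the annotation, since a catechol dioxygenase can cleave both compounds.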